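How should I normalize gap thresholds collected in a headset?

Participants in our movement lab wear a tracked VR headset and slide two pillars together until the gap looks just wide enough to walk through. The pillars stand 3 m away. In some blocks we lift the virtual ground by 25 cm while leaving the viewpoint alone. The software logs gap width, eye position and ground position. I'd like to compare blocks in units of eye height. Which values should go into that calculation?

Add a task that measures where each participant perceives eye level in each scene, and normalize by its height above the ground. Your logs describe only the geometry. Apparent eye level can sit well above or below the rendered horizon and can drift up when the ground does. Logged eye position minus ground position may therefore exaggerate your manipulation and inflate the ratio in lifted blocks.

Once the gap trials finish, present the scenes in random order with the same stance and a fixed gap. Put a thin horizontal line in the plane of the pillars and ask people to adjust it to eye level. Take eight settings per scene, four starting high and four low, plus some in an empty field to check for general bias. In world coordinates, H is mean line height minus that block's ground height.

Publish gap/H together with gap/geometric eye height. The case for subjective scaling is still slim, so put a confidence interval on the within-person change in each ratio to see how well either holds.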